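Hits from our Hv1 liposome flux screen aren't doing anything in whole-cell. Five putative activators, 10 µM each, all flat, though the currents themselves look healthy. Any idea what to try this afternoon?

My first bet is that your protocol is hiding a gating shift. Liposomes often report on channels at low open probability, whereas a big depolarisation with an acidic pipette leaves little room for enhancement. Try pH 6.5 inside and 7.0 outside, pulse to 10 to 20 mV above threshold every 15 seconds, and watch activation and tail kinetics as well as amplitude. Finish with 100 µM zinc in chelator-free bath to confirm delivery.

If they stay flat, work through these:

- Exposure may be too low. Make fresh dilutions at 30 µM, or 100 µM if soluble, and apply for five minutes with matched DMSO.
- If your bath contains EGTA or EDTA, retry without it. In HEK293T cells, chelator alone can shift activation negative enough to mask an activator, though this may not apply to your hits. Any response you recover could reflect either binding or trace zinc removal.
- The hits may be flux artefacts. Have someone run all five on protein-free liposomes while you patch. A signal there points to protonophore activity, leakage or dye interference, and dye plus compound alone will identify the last of these.
- The site may be intracellular, since liposomes usually contain channels in both orientations. Apply to inside-out patches, or put compound in the pipette and compare with vehicle cells.

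If the empty liposome control has never been run, start it first, because it could eliminate all five within an hour. Spend the rig time on your best two survivors. Should those still do nothing, retest fresh powder in the flux assay and check that both assays use the same species and construct.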